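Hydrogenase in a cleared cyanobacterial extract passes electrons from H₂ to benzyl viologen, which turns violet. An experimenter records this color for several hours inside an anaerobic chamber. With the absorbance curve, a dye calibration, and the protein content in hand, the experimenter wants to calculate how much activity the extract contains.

Desalt the extract anoxically, then add fresh reduced glutathione to 2.5 mM before assaying. The reason follows from the signal. Each H₂ reduces two viologens, so:

Net dye reduction = 2 × enzyme amount × active fraction × turnover rate − reoxidation.

Slope therefore tracks enzyme amount only while the active fraction holds, which excluding air cannot guarantee. Desalting probably removes inhibitors or leftover oxygen, and thiol probably reactivates enzyme. Together they can roughly double the peak rate and sustain activity for hours. Evidence is limited, so compare untreated, desalted, and fully treated aliquots.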